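A few hundred molecules of biotin satisfy an E. coli cell. Consequently, a biotin-synthesis enzyme stripped of a key catalytic residue can, if overproduced, still sustain growth, and the residue appears dispensable. Whenever a response needs very little activity, a large reduction is a poor substitute for removal.

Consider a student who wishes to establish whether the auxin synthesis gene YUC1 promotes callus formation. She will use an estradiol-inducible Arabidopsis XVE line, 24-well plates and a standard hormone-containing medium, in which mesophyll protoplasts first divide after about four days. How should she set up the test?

Withholding estradiol, like mutating the enzyme, may only reduce activity, and callus formation, like bacterial growth, can respond to what remains. If the uninduced cells already enjoy the benefit, induction will add little, and YUC1 will seem irrelevant.

The microbiologist can lower expression by omitting inducer, but the student's control already has none. She therefore needs cells without the transgene. She should plate wild type and the XVE line at equal density, leave one well of each untreated, and give others 0, 0.1, 1 or 5 µM estradiol in 0.1% DMSO. Separate sets are treated on days 0 and 4, because in this system induction on the eve of division can give more callus. After three independent isolations, each scored on day 14, she compares the line with wild type under every treatment, including those without estradiol.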